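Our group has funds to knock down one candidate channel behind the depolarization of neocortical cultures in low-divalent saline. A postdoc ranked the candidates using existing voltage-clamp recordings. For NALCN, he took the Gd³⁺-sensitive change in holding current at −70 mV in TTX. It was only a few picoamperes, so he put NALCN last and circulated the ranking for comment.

These recordings cannot justify dropping NALCN. Lowering divalents may also activate a voltage-dependent outward current, likewise blocked by Gd³⁺, that conceals NALCN at rest. He should record steps from −100 to −50 mV and calculate D, the low-minus-normal current minus the same difference in Gd³⁺. If D/V plateaus near −100 mV, where interference seems smallest, he should rank NALCN using 0.7 × D(−100). Even that rough figure is no ceiling, because it assumes constant conductance, and NALCN in cell lines can conduct less when hyperpolarized.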